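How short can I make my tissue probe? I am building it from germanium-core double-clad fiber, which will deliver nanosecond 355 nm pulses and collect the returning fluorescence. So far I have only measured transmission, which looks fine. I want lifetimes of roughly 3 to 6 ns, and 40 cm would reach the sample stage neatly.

Start with about 1.6 m and launch into the inner cladding. The fiber's fluorescence overlaps tissue's spectrally, defeating filters, but comes mainly from the launch end as an early burst. Tissue emission trails it by about 10 ns per meter. At 40 cm they would merge, whereas 1.6 m gives about 16 ns of separation.

Open a time gate in the valley between them and calculate lifetimes from the second pulse alone, since including the burst shortens them. This is not widely tested, so confirm that a saline blank is flat inside your gate.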